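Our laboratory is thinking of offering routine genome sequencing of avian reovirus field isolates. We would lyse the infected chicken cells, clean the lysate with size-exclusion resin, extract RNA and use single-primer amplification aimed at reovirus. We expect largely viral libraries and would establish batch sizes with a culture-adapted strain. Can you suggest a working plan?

Build in host rRNA depletion before reverse transcription. Resin leaves host nucleic acid behind, and even with targeted amplification, field libraries can be just a few percent viral. Your adapted strain could look much better, although evidence for this is confined to one vaccine strain.

Anneal probes against chicken ribosomal and mitochondrial RNA, treat with RNase H, follow with DNase I, and finish with bead cleanup. The complete sequence can raise the viral share above half. Use the adapted strain to check reagents, and establish batch sizes by piloting your own field isolates.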